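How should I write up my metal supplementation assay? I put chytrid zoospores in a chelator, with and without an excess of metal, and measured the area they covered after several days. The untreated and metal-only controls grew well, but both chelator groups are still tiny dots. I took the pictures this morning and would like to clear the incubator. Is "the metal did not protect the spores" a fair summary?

That sentence could mistake living spores for dead ones. A metal can keep them viable without allowing growth, and area cannot distinguish those states while the chelator remains.

Keep the plates, and use today's pictures as your first measurement. Change all wells to plain medium in the same way, taking care to retain the spores, then photograph them about four days later. Subtract chelator-only coverage from metal-plus-chelator coverage each time. If the metal group pulls ahead only afterwards, it retained more capacity to recover. Evidence for this delayed benefit is limited, so let your own wells decide.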